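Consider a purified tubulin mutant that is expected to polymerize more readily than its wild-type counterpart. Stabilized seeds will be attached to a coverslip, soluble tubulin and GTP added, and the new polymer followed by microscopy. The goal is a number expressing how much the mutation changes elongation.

Begin by finding where the pure mutant grows, using serial dilutions from the wild-type working range to far beneath it, with a wild-type control.

The reason lies in what makes a data point. Each rate needs a seed with a traceable extension, and an active, assembly-favoring mutant can supply none at wild-type concentrations. Excess nucleation does this to yeast β-T238A, which becomes measurable at around threefold dilution.

Where extensions do form, subunit gain minus loss gives rate = s × concentration − d. If both proteins grow at one concentration, their rates compare directly. If their ranges are separate, raw rates confound mutation with concentration, but s does not. Fit each line and take s(mutant)/s(wild type).

If no dilution works, the pure mutant's s is unobtainable. Try equal parts mutant and wild type, a remedy that succeeds for yeast α-V410A but has not been shown to be general. Match totals to pure wild type, choosing them so the wild-type portion cannot grow alone, and verify that separately. Any growth then requires the mutant. Report the pure slope ratio when available, and otherwise name the ratio as the blend's.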